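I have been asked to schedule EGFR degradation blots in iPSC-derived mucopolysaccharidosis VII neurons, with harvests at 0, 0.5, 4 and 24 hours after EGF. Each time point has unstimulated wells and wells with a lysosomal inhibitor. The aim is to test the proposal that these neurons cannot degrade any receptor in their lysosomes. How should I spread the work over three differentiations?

Baseline drift over a day might mimic degradation, but the unstimulated wells cover that. I also notice that I am using one cargo to examine a system with many entrances. That misleads when success for one is taken as success for all. These neurons can destroy EGFR while sparing the coxsackievirus and adenovirus receptor, probably owing to its lipid-raft route, so EGFR alone would hide an enzyme-correctable defect that progenitors also conceal.

That may well be happening in my cultures. However, the proposal says that no receptor is degraded, and one counterexample refutes it. Inhibitor-sensitive EGFR loss would do so whatever another receptor did.

I will go ahead with EGFR alone. Each differentiation gets one complete time course, with all conditions processed together. I will normalize to actin, express values as percentages of baseline, and count each differentiation as one replicate.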